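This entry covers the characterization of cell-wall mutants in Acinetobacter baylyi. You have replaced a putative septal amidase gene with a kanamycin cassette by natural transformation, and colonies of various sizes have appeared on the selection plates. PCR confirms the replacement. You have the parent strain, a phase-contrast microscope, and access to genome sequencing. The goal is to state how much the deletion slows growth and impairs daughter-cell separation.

The customary routine of restreaking, measuring, and sequencing can understate the defect, because amidase mutants may improve greatly within about five passages with no detectable suppressor. Evidence is limited to one species, and no passage number is known to be safe.

1. Freeze several independent transformants immediately, including tiny or tacky ones, to preserve the earliest state. Log every transfer, including construction steps.
2. Record growth, texture, and morphology now. Use plates, since badly impaired cells may fail in broth.
3. Passage mutants and parent five times, or more to match your working culture, freezing intermediates. The parent controls for general laboratory adaptation.
4. Compare early and late stocks together with minimal regrowth. This is the step that reveals a fading defect.
5. Measure all chain lengths and clumps in gently prepared wet mounts, because short chains can occur in both states.
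6. Score traits individually, since one can persist while others recover.
7. Sequence both stages to look for mutations, and complement to confirm the gene's role. Neither replaces step 4.
8. If the defect fades, report both states with passage numbers, taking the earliest as your best estimate.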